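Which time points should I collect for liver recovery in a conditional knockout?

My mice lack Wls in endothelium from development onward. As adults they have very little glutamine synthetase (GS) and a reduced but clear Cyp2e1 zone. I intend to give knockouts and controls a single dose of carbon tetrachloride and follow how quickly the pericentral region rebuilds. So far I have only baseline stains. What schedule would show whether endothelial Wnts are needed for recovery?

Best answer: The timing of the deletion matters more than the harvest schedule. Mice already lacking endothelial Wls can come through one CCl4 dose with normal ALT/AST and intact architecture, leaving you no recovery to follow.

Since Cyp2e1 activates CCl4, you might expect a smaller zone to give a smaller lesion. However, a stained cell is not necessarily susceptible. The outermost positive layers survive even in normal liver. Nor does a reduced zone guarantee protection: stellate cell Rspo3 deletion narrows it and only lessens necrosis. Every genotype needs its own injury measurement.

I would set the experiment up this way:

1. Use an inducible line, such as Cdh5-CreERT2;Wls(f/f), so the liver is normally zonated when dosed.
2. Administer CCl4 on day 0 and follow it with tamoxifen once daily for three days.
3. Put Cre-only controls through the same treatment. Include both genotypes with tamoxifen but no CCl4, because deletion shifts zonation by itself.
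4. Verify that ALT/AST rise similarly on day 2. Support this with histology and perivenous F4/80 staining on days 3–5. If the starting damage differs, you cannot assign later differences solely to repair.
5. Measure the GS, Cyp2e1 and E-cadherin domains near days 5, 7 and 15. Controls should be almost restored within a week. Expect mutants to reach day 15 with hardly any GS, a thin Cyp2e1 band and E-cadherin beside the central veins.

Read each genotype against its own baseline. Lost GS or Cyp2e1 could mean either deletion or cell death. E-cadherin normally spreads on days 2–5, so count it as a defect only if it lingers.

The evidence for protection comes from few animals and does not exclude slight or brief injury. You can check your existing line with a small pilot that includes a bleed before day 2. Do not extend the expectation to other doses, repeated dosing, other toxicants or surgery.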